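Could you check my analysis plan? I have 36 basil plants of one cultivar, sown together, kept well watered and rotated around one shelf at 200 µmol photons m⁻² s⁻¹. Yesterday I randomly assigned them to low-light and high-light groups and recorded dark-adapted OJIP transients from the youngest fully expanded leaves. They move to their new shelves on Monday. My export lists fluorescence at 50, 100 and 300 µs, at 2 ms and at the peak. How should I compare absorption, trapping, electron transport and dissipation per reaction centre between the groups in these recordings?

The standard JIP-test will serve for this comparison. It can mislead when plants have developed under different irradiances or suffered severe drought, because they may then differ in how readily photosystem II units share excitation. Sharing flattens the initial rise and lowers the calculated fluxes, most of all in the better-connected group.

Your recordings were made before the move. Both groups are random samples of one batch, with the same light history, watering and leaf age, so nothing has given them systematically different connectivity. Go ahead as follows.

1. Look over each trace for a clean rise and a clear peak. Set aside any with a slipped clip or a saturated detector.

2. Take the 50 µs reading, F50, as the origin. Call the 300 µs reading F300, the 2 ms reading FJ and the peak Fm.

3. For each trace, calculate the maximum yield φ = 1 − F50/Fm, the relative J level VJ = (FJ − F50)/(Fm − F50), and the initial slope M0 = 4(F300 − F50)/(Fm − F50).

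4. Calculate trapping as TR/RC = M0/VJ and absorption as ABS/RC = (TR/RC)/φ. Electron transport is ET/RC = (TR/RC)(1 − VJ), and dissipation is DI/RC = ABS/RC − TR/RC.

5. Average any repeat readings within a plant, so that each plant counts once.

6. Report the group means and their differences with confidence intervals, labelled as pretreatment values. Because you assigned plants at random, any gap at this stage reflects chance, provided you measured both groups in the same way.

Adjusting for connectivity here would multiply both groups by about the same factor and leave your conclusion as it is.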